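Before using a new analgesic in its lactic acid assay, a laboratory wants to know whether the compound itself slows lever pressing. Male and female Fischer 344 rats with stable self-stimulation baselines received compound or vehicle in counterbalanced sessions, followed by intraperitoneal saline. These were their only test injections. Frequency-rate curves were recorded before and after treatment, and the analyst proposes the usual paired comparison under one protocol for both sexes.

A session's loss of maximal rate reflects handling, the compound, and any noxious challenge. The last contribution is the one that can require separate calibration. Fischer 344 females may need only 1.8% lactic acid to match males at 5.4%, and may remain depressed two weeks after the higher concentration. That evidence is sparse and laboratories differ, so check it in a pilot when acid testing begins.

Here the rats received saline. The acid contribution is zero in both sexes, leaving no challenge to match, and the proposed analysis is right.

Fit a sigmoid to each curve to obtain maximal rate, Rmax, and define L = Rmax before − Rmax after. With vehicle, L reflects handling and time. With the compound, it reflects those plus the drug effect. Therefore L(compound) − L(vehicle) estimates that effect in each rat.

Average these paired differences and calculate a confidence interval, showing results by sex as usual. A positive difference means that the compound itself lowers maximal responding.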